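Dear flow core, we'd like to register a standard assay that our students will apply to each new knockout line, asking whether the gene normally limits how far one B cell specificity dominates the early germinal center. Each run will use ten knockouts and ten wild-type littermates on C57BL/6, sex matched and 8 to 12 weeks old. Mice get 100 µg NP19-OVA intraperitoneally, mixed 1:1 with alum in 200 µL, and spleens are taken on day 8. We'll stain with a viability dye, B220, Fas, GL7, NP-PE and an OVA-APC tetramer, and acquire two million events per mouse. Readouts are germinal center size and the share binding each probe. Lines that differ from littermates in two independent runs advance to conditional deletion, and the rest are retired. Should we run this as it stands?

Let's picture the result we hope to catch. If a gene normally limits dominance, its knockout should push the leading specificity higher and the other lower, so our wild types need room to move in those directions.

Much of the design holds up. Day 8 is early for affinity maturation, but we are asking about the early germinal center, which is established by then. Littermates, sex matching and a second run guard against background effects and chance hits. Cell numbers also look adequate: assuming germinal center cells make up 0.5 to 1% of events, we collect 10,000 to 20,000 per mouse.

The antigen is harder to defend. C57BL/6 mice mount a strong, stereotyped response to NP, and nineteen haptens per OVA give those B cells a large avidity advantage while potentially masking carrier epitopes. We should therefore expect NP to dominate already in wild types, with OVA binders possibly near staining background. A knockout that removes a real restraint could then look just like its littermates. An NP-PE share well below 100% would not reassure us, because many germinal center cells bind too weakly, or carry too little surface receptor, to stain.

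Would the other safeguards rescue us? Germinal center size does not measure the balance between specificities, and a second run would reproduce the same ceiling. We could readily see lines that lose NP dominance, yet risk retiring the very lines the assay was built to find. We haven't measured that ceiling, but it is plausible enough, and retirement costly enough, that I'm confident we should not register this unchanged.

We should first run a small wild-type pilot comparing NP19-OVA with lower ratios, say NP2, NP5 and NP10, at the same dose and day, with an irrelevant-antigen group to set probe background. Then we register the conjugate that gives an intermediate NP share and an OVA population large enough for a fall to be measured.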